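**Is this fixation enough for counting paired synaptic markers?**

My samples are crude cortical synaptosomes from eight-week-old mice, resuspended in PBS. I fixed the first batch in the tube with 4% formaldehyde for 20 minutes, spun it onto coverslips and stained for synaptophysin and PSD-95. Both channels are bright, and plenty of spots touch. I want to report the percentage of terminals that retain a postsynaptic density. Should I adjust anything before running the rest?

**Best answer:** Most people would first try gentler formaldehyde, but even 1% for 10 minutes at 4°C, followed by glycine, clumps synaptosomes in suspension. Some of your touching spots may therefore be false synapses.

Switch to ethylene glycol bis(succinimidyl succinate), or EGS, at 2–2.5 mM. Give it 10 minutes, add glycine, and let the negatively charged terminals bind unaided to positively charged glass, such as polylysine coverslips. Work promptly and pellet sparingly, because aggregates also form without fixative. Report your percentage only if separately dyed aliquots, combined before processing, rarely yield double-labeled particles.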